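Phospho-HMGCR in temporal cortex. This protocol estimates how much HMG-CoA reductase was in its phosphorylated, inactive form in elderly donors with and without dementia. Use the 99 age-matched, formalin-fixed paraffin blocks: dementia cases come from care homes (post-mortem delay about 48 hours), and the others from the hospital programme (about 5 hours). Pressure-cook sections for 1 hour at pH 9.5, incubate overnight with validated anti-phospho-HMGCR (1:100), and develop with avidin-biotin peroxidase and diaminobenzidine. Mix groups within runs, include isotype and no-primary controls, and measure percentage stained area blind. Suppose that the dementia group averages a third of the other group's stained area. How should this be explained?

The first thing I would look at is what happened to these brains before fixation. Phosphorylation is a balance that keeps shifting after death. AMPK, the main kinase for this site, may be activated briefly as energy fails, but once ATP is exhausted it cannot replace the phosphate that phosphatases continue to remove. Many phospho-epitopes decline substantially within hours, and proteolysis adds to the loss. Your dementia tissue has had about 43 extra hours of this, partly while still warm.

To explain the result, that extra time would need to remove enough epitope to push two thirds of the stained area below your threshold. That is entirely plausible, especially as thresholded DAB area is not proportional to antigen, and a modest fall in intensity can erase much of it. Prolonged terminal hypoxia and acidosis may also differ between care-home and hospital deaths, although their direction and size are harder to predict.

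Your controls deal with staining and scoring, but they cannot reveal loss that occurred before embedding, and retrieval cannot restore a missing phosphate. Nor can you adjust for delay statistically, because it separates the groups just as diagnosis does. Normalising to total HMGCR would not rescue the comparison either, since the protein can outlast its phosphorylation.

I would therefore explain the lower staining as most likely reflecting post-mortem loss of the phospho-epitope, with any effect of dementia impossible to separate out. It should not be reported as less inactive enzyme, or greater reductase activity, in life. To answer that question, you need cases and controls with short, overlapping delays, matched for fixation and agonal state or brain pH. Before using the 99 blocks, hold adjacent pieces of short-delay tissue under mortuary-like conditions, fix them at intervals out to 48 hours, and stain for phospho and total HMGCR to see how much delay alone removes.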